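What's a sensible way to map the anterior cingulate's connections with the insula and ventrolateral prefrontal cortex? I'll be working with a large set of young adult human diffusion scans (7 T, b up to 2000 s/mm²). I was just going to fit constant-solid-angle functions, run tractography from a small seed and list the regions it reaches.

Your list will often omit both, because front-to-back orientations dominate deep frontal white matter and stop streamlines from going sideways. Run it normally first. If the routes are unreliable, align everyone's voxels and orientations and compute each direction's standard deviation across subjects. In that white matter, divide each amplitude by its standard deviation, flooring near-zero divisors and restoring voxel totals. Retracking with the same settings usually brings the routes back. Nobody has established that those streamlines follow real axons, so publish both versions and let macaque tracing carry the anatomical claim.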